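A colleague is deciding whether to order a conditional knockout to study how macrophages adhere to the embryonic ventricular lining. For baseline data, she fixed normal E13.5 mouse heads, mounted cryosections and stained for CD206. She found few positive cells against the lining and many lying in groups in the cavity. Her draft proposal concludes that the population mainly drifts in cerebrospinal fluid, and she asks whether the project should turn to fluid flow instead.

These images cannot justify changing the project. In living embryos most of these macrophages are attached, but they have no surrounding tissue to retain them. Preparing slide-mounted cryosections dislodges them and leaves heaps on the glass, producing just the appearance she describes. An intact head is no guarantee against it.

She should repeat the baseline with the surface protected. After embedding brains in agarose with the ventricles closed, she should cut 500 µm vibratome slices and promptly re-embed each under drops of agarose, using a temporary coverslip while it sets. This second embedding is what keeps abundance and location near their in vivo state during immunostaining. She can then label CD206 and ZO-1, adding Iba1 if there is no reporter, and score attached and unattached cells separately in uniformly stained confocal stacks clear of the cuts.

The supporting evidence is slim, so she should confirm retention by imaging reporter slices on either side of staining. Any adhesion mutant will need that check again, since weaker attachment could increase processing losses.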